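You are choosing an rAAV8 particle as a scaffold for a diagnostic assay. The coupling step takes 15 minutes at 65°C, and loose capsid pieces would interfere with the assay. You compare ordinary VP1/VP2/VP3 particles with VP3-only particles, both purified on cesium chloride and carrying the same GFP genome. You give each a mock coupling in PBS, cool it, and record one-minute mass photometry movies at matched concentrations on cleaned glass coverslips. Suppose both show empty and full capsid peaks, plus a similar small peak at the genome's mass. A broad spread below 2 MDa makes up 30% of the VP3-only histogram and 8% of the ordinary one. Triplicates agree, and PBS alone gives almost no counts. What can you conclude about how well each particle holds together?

Both samples retain empty and full capsids, and both show a similar small peak where released genome should be. The difference lies in the broad spread, 30% against 8%. If many more VP3-only capsids had burst, we might expect more free DNA too. Empty shells could break without releasing any, but the mismatch makes me ask what those counts represent.

Dirty buffer is unlikely, since PBS alone is quiet, and agreeing triplicates argue against one bad coverslip. Matched concentrations make crowding a poor explanation. Cesium chloride can stress capsids, but both preparations went through it. Without unheated samples, though, we cannot assign any damage to the coupling step.

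Now consider the glass. Besides providing a window, it has to catch each particle and hold it still. The instrument calculates mass from the contrast change on landing, so an intact capsid that skids or leaves quickly can register as something much lighter, perhaps several times. That would produce a reproducible smear that never appears in a buffer blank.

Could these particles stick differently? Heating can expose the normally hidden ends of VP1 and VP2, which carry positively charged patches, and cleaned glass is negatively charged. Ordinary particles may therefore gain anchors at 65°C that VP3-only particles lack. Weak attachment and real fragmentation could both give your histogram.

You can conclude that some capsids of each type survive, with no sign of greater genome release from either, but you cannot yet rank their stability. I am confident of that limit, while poor sticking remains a suspicion. Before choosing, repeat the measurement on polylysine-coated glass, with heated and unheated portions of each particle, and inspect the movies for skidding and departures. If the spread collapses once particles land firmly, it came from the measurement. If it persists with clean landings and grows with heating, the coupling conditions are producing fragments.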